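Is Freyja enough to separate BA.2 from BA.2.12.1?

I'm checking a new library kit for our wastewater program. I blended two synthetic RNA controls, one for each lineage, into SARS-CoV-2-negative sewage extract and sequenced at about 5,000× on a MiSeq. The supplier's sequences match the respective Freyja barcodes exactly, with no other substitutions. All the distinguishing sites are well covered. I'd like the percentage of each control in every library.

Freyja's usual fit uses one barcode per lineage, which can misallocate abundance when the sampled genomes carry extra mutations, especially ones shared with a neighbor. That happens in community sewage regardless of depth, and calls for fitting haplotypes from the full tree with WEPP before summing by lineage.

Your controls, however, are identical to their barcodes, and the background contributes no other SARS-CoV-2. The model describes your tubes, so use Freyja. Align the reads, trim primers, run `freyja variants` followed by `freyja demix`, and compare the two percentages with your blending ratios.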